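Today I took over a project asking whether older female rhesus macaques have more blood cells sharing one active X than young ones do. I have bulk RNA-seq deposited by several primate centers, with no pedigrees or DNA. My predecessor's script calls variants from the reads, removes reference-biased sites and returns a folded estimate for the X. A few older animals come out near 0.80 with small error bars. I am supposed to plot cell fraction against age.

I cannot label that axis "cell fraction" yet. A library with genome-wide allelic imbalance could survive the bias filter and give equally small error bars, and I would be crediting the result to age.

Each monkey needs her own control. I will pick the two macaque autosomes most similar to the X in length and rerun the entire script on them, variant calling included, with the settings untouched. An estimate of 0.60 or above on either removes her, whatever her age. Only animals with both values below that go on the plot.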